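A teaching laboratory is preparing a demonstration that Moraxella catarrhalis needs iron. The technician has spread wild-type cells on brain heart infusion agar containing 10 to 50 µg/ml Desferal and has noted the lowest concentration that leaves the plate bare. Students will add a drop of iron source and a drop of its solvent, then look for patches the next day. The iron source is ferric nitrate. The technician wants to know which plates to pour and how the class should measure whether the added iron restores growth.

A hasty result would credit the drop with growth that the medium could have supported anyway. The way to avoid that follows from where a patch gets its iron.

Cells can draw on the agar and on the drop. Desferal withholds the agar's iron, so once the lawn disappears, that supply is too small to give visible growth. Any patch that then appears under the iron solution, but not under its solvent, is due to the supplement.

If the drop held transferrin and the claim concerned its receptor, its contribution would have to be split again. Some iron would enter through the receptor, and some, probably released from the protein, would enter by other transporters. Bare surrounding agar cannot separate these routes. One would have to raise the chelator until a receptor-null mutant failed while wild type still grew well.

Here the drop holds ferric nitrate. There is no carrier protein and no protein receptor to bypass, and uptake by any route answers the question. The usual choice, the lowest concentration that reliably suppresses the lawn, is therefore right.

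1. Pour plates at the concentration the technician noted.
2. Dilute a log-phase culture to OD600 0.05 and spread 100 µl per plate.
3. Apply 5 µl of ferric nitrate solution and, well apart, 5 µl of solvent at matching pH. Check before class that the iron dose is enough to overcome the chelator locally.
4. Incubate overnight at 37 °C and confirm that the solvent spot is bare.
5. Resuspend the cells from each spot area in 1 ml of buffered saline and read OD600.
6. For five or six replicates, calculate net growth = OD600 of the iron spot − OD600 of the solvent spot, and report the mean and spread.

A consistently positive difference shows that the iron supplement restores growth.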